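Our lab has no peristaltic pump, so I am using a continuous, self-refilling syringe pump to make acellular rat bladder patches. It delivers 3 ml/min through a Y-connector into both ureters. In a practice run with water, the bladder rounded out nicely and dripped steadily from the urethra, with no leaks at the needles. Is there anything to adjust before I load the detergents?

Yes, snip off the apex so that liquid runs straight out. That rounding means the bladder is filling, whichever pump drives it. Filling tends to thin the wall, remove much of its collagen and glycosaminoglycan, and leave double or triple the DNA that free drainage would. Repeat your water run with the apex open, clearing or widening the hole until nothing swells or pools, and then start the detergents. Evidence across pumps is thin, so check your first scaffold's DNA, matrix content and thickness against native bladder.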